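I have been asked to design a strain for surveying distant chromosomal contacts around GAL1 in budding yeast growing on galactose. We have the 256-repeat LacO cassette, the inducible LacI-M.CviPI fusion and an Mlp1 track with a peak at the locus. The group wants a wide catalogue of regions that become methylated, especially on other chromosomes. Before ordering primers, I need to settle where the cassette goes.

Most people would put it right against the gene, and that was my instinct too. But the Mlp1 peak marks a pore attachment. Within about 3 kb of one, a yeast viewpoint picks up several-fold to over tenfold fewer distant contacts than it would about 6–9 kb out. Checking the local signal wouldn't alert me, since local counts change little.

So I need a site about 6–9 kb from the peak. I must look along the track both ways, because backing away from this attachment could put me beside another. Then I can induce with 2 nM β-estradiol for two hours and count contacts beyond 30 kb or on other chromosomes.

What do I call the resulting catalogue? It can't be "GAL1 partners". The enzyme reports on where it sits, and many of the additional hits will be pore-associated regions that unrelated viewpoints see too. I shouldn't present them as partners the gene had all along.

I'll order primers for the offset site and name the dataset after its coordinate.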